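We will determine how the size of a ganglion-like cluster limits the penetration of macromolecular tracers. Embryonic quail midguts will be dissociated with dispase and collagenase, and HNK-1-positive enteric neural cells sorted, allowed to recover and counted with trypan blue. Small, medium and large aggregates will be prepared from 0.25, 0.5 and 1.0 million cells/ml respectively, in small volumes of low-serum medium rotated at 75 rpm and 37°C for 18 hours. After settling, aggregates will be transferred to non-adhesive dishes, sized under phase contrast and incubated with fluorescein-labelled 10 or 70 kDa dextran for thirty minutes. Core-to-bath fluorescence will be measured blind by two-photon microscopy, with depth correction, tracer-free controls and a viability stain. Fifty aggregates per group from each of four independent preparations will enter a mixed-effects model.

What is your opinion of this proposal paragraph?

The proposal depends on producing aggregates that differ in size while remaining otherwise comparable, and then measuring their interiors fairly. The measurement is well protected. Light loss could make large cores look falsely dim, but two-photon imaging with depth correction addresses this. Dead cells could admit dextran and mimic penetration, which the viability stain should reveal. Thirty minutes may not allow equilibration, but a fixed exposure is appropriate for comparing how far tracers get in a given time.

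The weaker step is the assumption that seeding density sets aggregate size. In rotating culture, density mainly governs how often cells collide early on. By eighteen hours, size is likely to reflect the balance between adhesion and shear, and all three groups share the same cells, medium and rotation speed. Enteric neural cells also tend to sort within clusters, with more cohesive neurons inside and less adhesive crest cells outside, which can discourage further fusion. A denser suspension may therefore simply yield more aggregates of much the same diameter.

Even if the fourfold increase in cells went entirely into larger aggregates, diameter would rise only about 1.6-fold. That could be useful, since diffusion time scales with radius squared, but any self-limitation would erode it. Sizing under phase contrast would expose overlapping groups without supplying the missing range. Similar penetration across the three groups could then be misread as evidence that size matters little.

The paragraph therefore carries a substantial risk that its size manipulation will fail, which seems more likely than not, and two changes are warranted. Set size by seeding defined cell numbers into non-adhesive microwells, over roughly a tenfold to thirtyfold range, confirming in a pilot that they form single, compact, viable clusters of distinct diameters. Then use each aggregate's measured diameter as the predictor in the mixed-effects model, in place of its group label. The tracer and imaging steps can stay as written.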